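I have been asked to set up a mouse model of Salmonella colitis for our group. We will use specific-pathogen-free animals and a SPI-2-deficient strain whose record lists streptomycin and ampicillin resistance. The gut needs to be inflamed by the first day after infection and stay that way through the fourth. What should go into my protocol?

My most consequential choice is the pretreatment. I would normally reach for streptomycin, but with this kind of mutant it can give me well-colonized mice with almost no early colitis. Ampicillin yields around a hundred times more fecal lipocalin-2 on day one, an advantage that depends on the resident flora, and holds colonization steadier through day four. Plate counts would hide weak inflammation, so I need lipocalin-2 before infection and a day afterward. The strain already has the resistance required. I will write in one 20 mg ampicillin gavage, 24 hours before infection.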